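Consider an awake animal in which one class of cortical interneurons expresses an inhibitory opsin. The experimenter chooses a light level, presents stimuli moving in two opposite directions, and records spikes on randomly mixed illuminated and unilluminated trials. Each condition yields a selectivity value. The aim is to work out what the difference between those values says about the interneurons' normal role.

Write selectivity as S = |A − B|/(A + B), where A and B are responses to the two directions, each minus its condition's baseline and floored at zero. S depends on both illumination and cortical state.

We want S(off, original) − S(on, original). We measure S(off, current) − S(on, current). Random mixing ensures that both terms share a state, but cannot make that state the original one.

Inhibition stabilizes recurrent excitation, so removing too much, even during calibration, can extinguish responses and leave irreversible bursting. If the interneurons sharpen tuning by restraining recurrent activity, its disruption leaves them little to act on, pushing the measured difference toward zero.

It follows that the light must be approached from below, since an overshoot may be permanent. Stop at the first clear rise in spontaneous firing, with 100 × (on − off)/off around 25–100%. Firing is the criterion because brightness does not determine silencing strength.

The masking is inferred, its threshold is unknown, and labs report differing outcomes. Therefore test whether current equals original: compare unilluminated rates, burstiness and evoked responses before any light, after calibration and at the finish.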